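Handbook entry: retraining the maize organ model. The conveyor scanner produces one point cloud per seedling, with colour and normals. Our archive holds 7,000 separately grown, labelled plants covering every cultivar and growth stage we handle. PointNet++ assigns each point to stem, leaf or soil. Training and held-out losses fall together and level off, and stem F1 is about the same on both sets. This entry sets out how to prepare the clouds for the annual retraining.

Keep the ordinary augmentation, with coordinate jitter at about the level of scanner noise.

1. Split the archive by plant, so that no individual contributes to both training and evaluation.
2. Scale each cloud to unit height and compute its normals, so that inputs are consistent.
3. Draw a fresh point subsample and a rotation about the vertical for each batch, because sampling and pot orientation are arbitrary.
4. Add Gaussian noise to training coordinates, with a standard deviation equal to scanner error divided by plant height. This imitates the variation in future scans.
5. Inspect both loss curves, because they reveal overfitting. With only a few dozen plants, a network can overfit badly, probably by memorising positions. If colour and normals are kept intact, shape-destroying jitter of roughly 4-11% of height can then improve stem labels considerably. Our model has thousands of plants and does equally well on unseen ones, so there is no such gap to close.
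6. Score the reserved test plants without added noise, since that is how the model will be used.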